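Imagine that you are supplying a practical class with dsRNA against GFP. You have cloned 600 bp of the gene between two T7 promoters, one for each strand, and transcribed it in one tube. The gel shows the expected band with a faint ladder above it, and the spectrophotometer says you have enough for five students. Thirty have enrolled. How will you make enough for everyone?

You could buy six times the reagent, but consider the traffic. Your polymerases meet head-on, which probably explains why this arrangement makes severalfold less RNA. Instead, point the promoters away from each other, about 225 bp apart, and give each its own GFP fragment, arranged as direct repeats. That is the big gain. Next, end each fragment with three terminators, linearize in the backbone, and trim the RNA with RNase T1. Expect fewer apparent multimers than with run-off. Few targets have been tested, so measure a small purified batch before scaling.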